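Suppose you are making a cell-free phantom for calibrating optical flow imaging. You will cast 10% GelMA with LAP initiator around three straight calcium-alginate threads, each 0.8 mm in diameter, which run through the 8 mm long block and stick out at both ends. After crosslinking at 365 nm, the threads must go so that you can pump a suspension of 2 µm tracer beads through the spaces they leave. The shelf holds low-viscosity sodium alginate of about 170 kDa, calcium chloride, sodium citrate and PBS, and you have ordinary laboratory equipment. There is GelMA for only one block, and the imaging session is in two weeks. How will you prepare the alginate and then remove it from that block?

The threads are 0.8 mm wide, cross only 8 mm of gel and protrude at both ends. Calcium holds them together, so citrate should liquefy them while leaving covalently crosslinked GelMA intact.

Alginate of 170 kDa will diffuse poorly through 10% GelMA, which would matter if the threads were sealed inside, although results differ between laboratories on whether such chains stay trapped. Here the dissolved polymer can leave through open ends, and a short channel of this width should offer little resistance to flushing. I therefore see no reason to shorten the chains, which would only weaken the threads. Citrate is small enough to enter through the surrounding gel as well as the ends, so I expect dissolution within hours.

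Thin, nearly transparent threads should not appreciably shade the 365 nm light, and unmodified alginate has no methacrylate groups to join the network. Free calcium could form cloudy deposits with phosphate, but rinsing the threads before casting removes most of it. The beads are four hundred times narrower than the channels and far larger than the gel mesh, so neither jamming nor penetration is likely. Slight swelling could change the bore, which matters when converting pump rate to velocity.

I would dissolve the alginate as supplied at 3% in water, let the bubbles clear, and extrude it into 100 mM calcium chloride through a nozzle giving 0.8 mm threads. After thirty minutes I would rinse them in water, hold them straight in the mould, cast and cure. I would soak the block overnight in 50 ml of 55 mM sodium citrate with gentle rocking, flush each channel slowly with fresh citrate, and equilibrate in PBS. My two checks would be dissolving a spare thread in that citrate before committing the GelMA, and measuring the final channel diameters before calibration. I am confident that this will give three open channels within a few days, leaving ample time to store the block cold before the imaging session.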